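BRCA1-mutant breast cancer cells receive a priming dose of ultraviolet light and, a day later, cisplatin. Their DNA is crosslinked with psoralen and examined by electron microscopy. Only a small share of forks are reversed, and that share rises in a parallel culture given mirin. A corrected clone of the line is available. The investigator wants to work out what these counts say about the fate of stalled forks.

Approximately, observed reversal = F × S, where F is the fraction of forks that reverse and S is the fraction of those surviving. Reading rescue as degradation assumes that mirin changes only S. But mirin also suppresses detectable gaps and might divert repriming forks into reversal, raising F. One product cannot determine both factors.

So assess S through tract shortening on identically treated DNA fibers. Estimate F without mirin in the corrected clone, where S approaches one, comparing primed and unprimed cultures. Intact mutant tracts plus lower F support reduced formation, whereas mirin-sensitive shortening supports degradation.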